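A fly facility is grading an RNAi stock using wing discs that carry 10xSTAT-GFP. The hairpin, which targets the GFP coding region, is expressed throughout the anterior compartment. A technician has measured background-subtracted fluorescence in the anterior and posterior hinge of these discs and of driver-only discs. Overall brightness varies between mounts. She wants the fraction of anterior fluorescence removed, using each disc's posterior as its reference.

Start with what produces each reading. Let a and p be normal anterior and posterior fluorescence, m the brightness factor for a mount, k the fraction remaining anteriorly, and n any fold change induced posteriorly. The measurements are then

A = m × k × a and P = m × n × p.

Dividing removes m. Driver-only discs supply a/p, which gives

R = (A/P) ÷ (a/p) = k/n.

The internal reference therefore recovers k whenever n equals one.

That condition fails when a hairpin removes Stat92E or Domeless. The pathway normally holds down its own ligand, Unpaired, so depleted cells oversupply their neighbours, sometimes changing their fate. Then n exceeds one, and R overstates the loss. Such experiments need each compartment compared with separate controls, or a truncated receptor that retains the ligand.

Here the target is GFP, which plays no part in signalling. Stat92E still restricts upd, the posterior receives its usual supply, and n is one. The technician should proceed as planned, calculating R for each disc and reporting the mean of 1 − R with its spread.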